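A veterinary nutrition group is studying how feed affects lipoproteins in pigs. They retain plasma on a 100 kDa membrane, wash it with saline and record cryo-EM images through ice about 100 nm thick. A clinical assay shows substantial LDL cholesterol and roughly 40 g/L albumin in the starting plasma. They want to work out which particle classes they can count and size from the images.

An image projects the whole ice layer. A particle of diameter d therefore shares its footprint with roughly

N = c × (πd²/4) × t

protein molecules, where c is their number concentration and t is ice thickness.

Albumin at 40 g/L gives c ≈ 3.6 × 10⁻⁴ per nm³. With d = 22 nm and t = 100 nm, N ≈ 14. Washing removes albumin incompletely, and the membrane retains immunoglobulins and fibrinogen, so granularity persists.

Random fluctuations in this background grow as √N, hence as d, while a filled particle's total signal grows roughly as d³. Large VLDL therefore remains discernible where LDL is obscured. LDL abundance never enters the comparison.

Accordingly, accept grids showing filled 30–80 nm VLDL, expect only occasional small vesicles, and mark 18–25 nm candidates as putative. A 35 nm size exclusion column lowers c but also depletes LDL, so size LDL by NMR or pilot density ultracentrifugation.

The supporting evidence is qualitative and from human plasma. Check it in pigs by comparing purified LDL in buffer with the same amount spiked into retentate.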